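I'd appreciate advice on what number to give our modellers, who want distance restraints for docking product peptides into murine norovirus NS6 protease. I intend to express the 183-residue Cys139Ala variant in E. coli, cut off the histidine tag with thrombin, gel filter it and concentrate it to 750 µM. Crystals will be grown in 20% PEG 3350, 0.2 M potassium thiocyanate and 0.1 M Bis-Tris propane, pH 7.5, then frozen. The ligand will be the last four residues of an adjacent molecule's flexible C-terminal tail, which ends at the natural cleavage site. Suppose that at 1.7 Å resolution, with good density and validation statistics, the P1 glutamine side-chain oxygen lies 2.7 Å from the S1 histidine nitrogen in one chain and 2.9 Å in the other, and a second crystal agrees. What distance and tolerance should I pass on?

Your ligand is tethered to a neighbour, so I would first ask whether packing could distort the contact. At roughly 20 kDa, 750 µM is about 15 mg/mL, and the crystal will hold a few tens of millimolar protein with one tail per active site. Ligand therefore cannot run short, and even a weakly binding product can fill the pocket. That favours occupancy, but changing the answer would mean straining a buried hydrogen bond by several tenths of an ångström. A flexible tail should absorb such strain through its torsions, and both chains show normal geometry. Cys139Ala could shift the terminal carboxylate slightly, but it leaves the S1 histidine intact.

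The other question is precision. Well-ordered atoms at 1.7 Å have positional errors of roughly 0.1 Å, giving about 0.15 Å on a distance. Your 0.2 Å difference is comparable, so it doesn't indicate two binding modes. Freezing contracts lattices by around 1%, only about 0.03 Å on this scale.

I would pass on 2.8 ± 0.3 Å, as a flat-bottomed restraint from 2.5 to 3.1 Å between the P1 glutamine OE1 and histidine NE2. Tell the modellers that this is a heavy-atom distance and that NE2 should carry the proton.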